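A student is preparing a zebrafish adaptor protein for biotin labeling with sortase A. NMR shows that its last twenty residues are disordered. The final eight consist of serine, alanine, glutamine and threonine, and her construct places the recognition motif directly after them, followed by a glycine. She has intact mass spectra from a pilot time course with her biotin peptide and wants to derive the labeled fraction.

Labeling begins when sortase binds its motif. A spacer can help when acidic residues cluster just before the motif or a folded domain crowds it. Here the preceding residues are uncharged and disordered, so she can keep the direct fusion.

The reaction divides the protein among product, remaining substrate and hydrolyzed material. Assuming similar ionization, their deconvoluted areas are proportional to their amounts. The labeled fraction is therefore product area divided by the sum of all three, with solvent adducts assigned to their parents. She should harvest when that fraction plateaus.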